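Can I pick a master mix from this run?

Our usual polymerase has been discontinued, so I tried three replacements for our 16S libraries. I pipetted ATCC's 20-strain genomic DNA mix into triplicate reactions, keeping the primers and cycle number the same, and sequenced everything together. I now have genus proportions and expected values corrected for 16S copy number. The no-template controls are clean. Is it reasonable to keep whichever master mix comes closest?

Yes, it is. Ranking on one standard becomes risky when you extract a whole-cell mock, because a particular cell preparation can miss its label even with good kits. That calls for a second supplier's mock. You put purified DNA straight into the PCR, so there was no cell extraction in which that problem could arise.

Rank the mixes by genus-level Bray-Curtis dissimilarity from your expected values, and check that the winner's lead exceeds the scatter among replicates. Getting genera within about 1.5-fold is a sensible target, apart from any your primers amplify poorly.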